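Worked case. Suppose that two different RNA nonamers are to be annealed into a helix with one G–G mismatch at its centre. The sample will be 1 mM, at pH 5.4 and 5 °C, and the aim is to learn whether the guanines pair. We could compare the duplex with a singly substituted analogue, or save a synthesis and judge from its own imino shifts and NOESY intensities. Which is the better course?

The cheaper course relies on the absence of familiar signatures to reveal an absence of structure. Yet a well-defined structure that alternates between two forms can lose its signatures too. Each nucleus keeps changing frequency, its line widens, and its cross peaks become hard to see.

Consider how this would mislead us here. Guanines exchanging between syn–anti and anti–syn may show no strong H1′–H8 peak, suggesting that neither is syn. Their iminos lie upfield of the Watson–Crick region, suggesting that neither is bonded, although carbonyl-bonded iminos also resonate there. We could report two unpaired anti bases at a site that is actually paired.

The analogue is therefore worth making. Take as the starting model an exchanging Hoogsteen pair, in which the anti imino binds the partner's O6 and the syn imino points into solvent. Replace one guanine with N1-methylguanosine. The methyl rules out imino donation but fits in the syn position, so it selects one orientation.

Next, record an aromatic carbon–proton correlation spectrum. A syn C8 should appear approximately 4 ppm downfield of helical anti values, even if C1′ is unshifted, and the corresponding H1′–H8 NOE should approach that of cytosine H5–H6. Finally, overlay the two imino spectra. Carry the geometry back to the original duplex only if the syn imino has gone and the anti and stem iminos have barely moved.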